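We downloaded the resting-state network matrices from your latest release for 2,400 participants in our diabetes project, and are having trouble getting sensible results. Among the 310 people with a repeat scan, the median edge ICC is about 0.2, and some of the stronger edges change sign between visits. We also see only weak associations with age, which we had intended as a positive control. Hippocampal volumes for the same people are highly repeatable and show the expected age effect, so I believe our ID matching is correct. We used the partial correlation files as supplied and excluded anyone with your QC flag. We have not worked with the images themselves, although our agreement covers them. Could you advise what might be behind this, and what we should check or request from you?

Much of this may be ordinary noise. A median ICC of 0.2 is plausible for single partial correlation edges, which are far less repeatable than hippocampal volume. Strong edges changing sign is more concerning, though, so I'd rule out a file mismatch first. Your hippocampal result doesn't verify the row or edge order of the connectivity files.

Start by correlating the group mean matrices from the two visits, which should agree at well above 0.9. If they don't, check that both use the same release, dimensionality, node list and triangle ordering. If they do, check whether people resemble their own repeat scan more than other people's. No advantage suggests misaligned IDs, while a few wildly different scans suggest individual processing failures.

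If both checks pass, see whether reliability falls with head motion, scan interval or a change of site, since passing QC doesn't exclude these effects. For a better positive control, predict age from all edges using cross-validated ridge regression.

Please send us your file names, loading code and a few IDs with sign changes, so we can check them against the source. Also request the node time courses, group maps, full correlation matrices, motion summaries and pipeline versions. You shouldn't need the images yet. If it is simply noise, full correlations or multivariate scores should serve your diabetes analysis better.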